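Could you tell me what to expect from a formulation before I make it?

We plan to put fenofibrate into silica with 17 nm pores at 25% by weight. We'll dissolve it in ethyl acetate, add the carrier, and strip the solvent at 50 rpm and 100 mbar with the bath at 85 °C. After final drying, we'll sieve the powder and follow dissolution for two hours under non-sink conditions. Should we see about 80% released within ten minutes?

Overfilling is the usual fear, but 25% is comfortably within what pores of that width can hold as amorphous fenofibrate.

I'm more interested in how warm the mixture will be while it concentrates. A boiling liquid stays near the boiling point set by the pressure above it, and extra heat mostly makes it boil faster. When a solution is concentrated cool, it reaches saturation sooner, so its solute probably starts crystallizing before a porous carrier has had time to take it up.

At 100 mbar, ethyl acetate boils at around room temperature. Despite your bath, this is a cool evaporation, and I'd expect some crystals and slower release than the powder could give. I can't put a figure on it, but don't count on 80%. Having apparently tried heat already, you might then cut the drug content needlessly.

Fenofibrate releases markedly faster when the solvent is boiled off at atmospheric pressure than after customary vacuum evaporation. Keep the bath hot, but leave the pump off and the apparatus vented, so that the liquid really reaches 77 °C. Allow up to about 30 minutes for the visible solvent to go. Then dry below 10 mbar for another 30 minutes and measure what solvent remains. Made that way, your 25% powder has a good prospect of passing 80% in ten minutes.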